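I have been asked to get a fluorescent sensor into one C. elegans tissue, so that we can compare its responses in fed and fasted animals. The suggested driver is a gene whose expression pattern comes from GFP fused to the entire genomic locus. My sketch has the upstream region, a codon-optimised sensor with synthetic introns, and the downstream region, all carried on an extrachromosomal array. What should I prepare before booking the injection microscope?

The reporter had native introns and my sketch has none, so I can't count on inheriting its pattern. The glb-12 flanks need native introns to drive somatic gonad expression from arrays, and co-injected intron fragments meet that need. I lean towards intronic enhancers as the reason. My gene may behave differently, and the synthetic introns may or may not substitute, so this construct needs checking.

I'll amplify all the native introns from genomic DNA as short products, since I have no grounds for choosing among them. One mix gets the linear sensor PCR product at 50 ng/µL plus fragments at 2–6 ng/µL, starting at 2 ng/µL each if there are three. The other omits the fragments but has the same total DNA.

Then I'll score the intended tissue in three lines per mix, about ten worms per line, since marker-positive animals can be dark where it matters. If the flanks suffice, I'll use the plain lines. If signal requires the fragments, I'll run the fasting experiment on the supplemented ones.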